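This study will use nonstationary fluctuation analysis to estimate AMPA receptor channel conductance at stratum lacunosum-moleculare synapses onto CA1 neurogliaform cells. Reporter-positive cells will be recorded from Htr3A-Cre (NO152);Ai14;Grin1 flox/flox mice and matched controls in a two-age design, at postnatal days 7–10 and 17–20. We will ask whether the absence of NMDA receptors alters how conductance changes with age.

Recordings from labeled mutant cells arise from a mixed population. At both ages, roughly a quarter have no synaptic NMDA current, a quarter have NMDA/AMPA ratios between 0 and 1, and half remain above 1. A genotype average would therefore understate any effect of receptor loss, and using older pups would not remove the problem.

After collecting the fluctuation data, we will determine each cell's ratio with inhibition blocked and a fixed stimulus. Peak NMDA current at +50 mV in 5 μM DNQX will be divided by the preceding peak AMPA current at −70 mV. Because a rise in AMPA conductance could itself lower this ratio, we will verify that cells below 1 have small or absent NMDA currents.

At each age, cells below 1 will be compared with escapers above 1, reporter-negative neurogliaform cells from mutant slices, and wild-type cells. The last two groups are needed because escapers may have partial loss. We will double the planned mutant recordings and take a difference as support for cell autonomy only if all three comparison groups agree.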